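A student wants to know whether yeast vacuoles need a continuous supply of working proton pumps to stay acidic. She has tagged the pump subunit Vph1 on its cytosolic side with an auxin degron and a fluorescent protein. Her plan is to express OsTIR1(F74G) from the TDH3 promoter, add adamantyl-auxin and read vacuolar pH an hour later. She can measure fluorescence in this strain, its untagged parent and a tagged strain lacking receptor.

Depletion does not keep improving as receptor increases. The moderate ADH1 promoter already provides enough, and TDH3 can leave more target while also increasing degradation before treatment.

**Question 1. What should she change before measuring pH?**

She should drive the receptor from ADH1. Otherwise, leftover pumps could maintain acidity and make Vph1 seem dispensable, while basal loss could compromise her untreated control.

**Question 2. How should she verify removal?**

She should add 0.5 µM adamantyl-auxin and follow the signal, F(t), for two hours. With parental background B and receptor-free signal N, the remaining fraction is (F(t) − B)/(F(0) − B), and basal loss is 1 − (F(0) − B)/(N − B). With ADH1, she can expect roughly 90% removal by 30 minutes and over 95% by 60.

**Question 3. What if the signal levels off above 10%?**

She should postpone interpreting pH and compare ADH1 with the weaker RNR1 promoter, choosing whichever leaves least Vph1 at one hour with acceptable basal loss. Evidence on excess receptor covers few proteins, so her own measurements should decide.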